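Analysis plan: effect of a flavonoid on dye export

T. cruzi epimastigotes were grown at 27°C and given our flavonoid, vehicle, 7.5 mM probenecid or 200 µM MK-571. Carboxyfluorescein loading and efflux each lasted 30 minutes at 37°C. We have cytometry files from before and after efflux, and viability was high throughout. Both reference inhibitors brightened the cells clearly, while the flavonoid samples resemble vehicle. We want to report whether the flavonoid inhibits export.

We will analyse the existing files by the standard comparison with vehicle. A flat result is doubtful when epimastigotes are assayed only at their growth temperature, where inhibited and control cells may barely separate. Here, loading and efflux already took place at 37°C, and the reference inhibitors show that a block was detectable. No repeat at another temperature is needed for this question.

For each replicate, we will place the gate at the vehicle sample's 95th percentile and subtract the vehicle's positive percentage from that of each treatment. We will divide treated median fluorescence by vehicle median fluorescence to obtain the inhibition index. Dividing the median after loading by the median after efflux will give the efflux index, and the loading samples will show whether cells began with similar amounts of dye.

If the flavonoid's inhibition index stays near one and its efflux index matches vehicle, we will report no detectable inhibition, with the uncertainty across replicates. That conclusion will apply to the dose, dye, strain and temperature tested.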